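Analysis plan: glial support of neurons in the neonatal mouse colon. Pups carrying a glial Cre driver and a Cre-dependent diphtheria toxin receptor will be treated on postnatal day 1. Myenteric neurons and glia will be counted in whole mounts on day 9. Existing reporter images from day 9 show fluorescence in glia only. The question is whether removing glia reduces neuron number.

The primary safeguard will be a reporter map made on day 1, covering the segments to be counted. Any labeled population, however faint, will be classed as a candidate direct target. The existing images cannot exclude neurons, because permanently recombined cells can lose detectable fluorescence and very little receptor makes them susceptible.

Tissue will be collected daily through day 9 and scored for dying cells and macrophage accumulation. Sampling only the first and last days could miss a brief peak around five to six days after treatment. That delay rests on limited brain data, so no day will be skipped.

Survival of each population will be reported as 100 × treated count / control count in equal areas, using toxin-treated Cre-negative littermates as controls. Only populations unlabeled on day 1 will serve as specificity controls. Glial depletion will be confirmed by counting.

If some neurons are labeled at dosing, loss of other neurons will be attributed to glia only if driver-independent glial ablation reproduces it and removing the labeled neurons alone does not.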